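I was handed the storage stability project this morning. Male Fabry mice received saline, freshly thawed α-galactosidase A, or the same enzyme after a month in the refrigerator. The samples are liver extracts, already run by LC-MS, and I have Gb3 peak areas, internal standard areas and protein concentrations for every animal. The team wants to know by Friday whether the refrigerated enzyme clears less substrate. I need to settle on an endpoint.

Can I simply sum the species? That would worry me in mouse kidney, where hydroxylated Gb3 survives treatment and pulls ratios of totals toward one. There I would compare the non-hydroxylated sum and list the hydroxylated classes separately. But these extracts are liver, which lacks that resistant pool, so total Gb3 will do. I will normalize to internal standard and protein, sum per mouse, and report the refrigerated-to-fresh ratio of geometric means with its confidence interval, along with each group's percentage of saline.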